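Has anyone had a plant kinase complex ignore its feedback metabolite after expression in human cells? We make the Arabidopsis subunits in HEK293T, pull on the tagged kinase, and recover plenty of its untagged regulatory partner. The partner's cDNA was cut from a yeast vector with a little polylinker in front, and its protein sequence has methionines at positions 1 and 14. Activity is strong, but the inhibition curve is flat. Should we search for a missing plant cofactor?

Check the partner first. Leftover polylinker may shift translation to methionine 14, giving mostly a shortened protein that still copurifies but cannot regulate. Reclone without those bases, keeping residue 2 native, and also make a version that deliberately starts at 14. Run the old, cleaned and shortened complexes on a gel resolving 1.4 kDa, then compare their inhibition curves with kinase alone. If your original matches the deletion, its flat curve is no evidence for a missing cofactor. The mechanism is unproven, so confirm any suspected truncation by mass spectrometry.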